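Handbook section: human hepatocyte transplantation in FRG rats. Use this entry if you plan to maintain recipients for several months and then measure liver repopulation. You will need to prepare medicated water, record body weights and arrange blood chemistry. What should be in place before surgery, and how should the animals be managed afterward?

1. Schedule repeating NTBC phases of 0.2 mg/L for seven days and 5 mg/L for four. Avoid mouse-style withdrawal with rescue by weight, because most recipients die before five months.
2. Confirm tolerability in a few ungrafted rats for two months, taking daily weights and end-of-phase ALT and AST. If any need early rescue, use five-day low phases.
3. Give 30 mg/kg retrorsine intraperitoneally a fortnight before surgery, to suppress host hepatocyte division.
4. Begin cycling a week before infusing 2.5 million cells intraportally. With this full regimen most recipients live five months, at least in one line. Each element's individual worth is undetermined.
5. Apply humane rescue criteria throughout, since individuals can still deteriorate.

Why does rescue by weight fail? The likely reason is that liver failure, which develops rapidly, outruns the warning. Moribund rats appear to lose weight out of step with their enzyme rises, but that observation lacks quantification and may not extend to reduced doses. Change bottles on the scheduled dates, and never let steady weight delay help for a sick rat.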